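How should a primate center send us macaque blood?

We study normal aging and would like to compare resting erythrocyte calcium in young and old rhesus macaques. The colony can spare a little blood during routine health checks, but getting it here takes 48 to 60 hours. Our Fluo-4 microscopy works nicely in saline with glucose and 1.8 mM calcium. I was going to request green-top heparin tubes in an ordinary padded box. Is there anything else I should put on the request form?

Those 48 to 60 hours without cooling are what catch my eye. Red cells keep metabolizing in the box, and as glucose and ATP run low they swell and let calcium in more readily. In your 1.8 mM saline, that damage would look like high resting calcium and could blur or imitate an age effect.

Ask for CPDA (citrate-phosphate-dextrose-adenine) tubes, kept at 4°C. That is the change that matters most. Don't be put off by the chelator or the slowed pumps. Fresh baselines are similar with or without chelation, and what seems to decide the reading is whether cells reach your buffer fed and intact. Cooling or CPDA alone can hold it for about 72 hours, so the combination gives you some insurance against a warm van.

On the form, ask staff to fill each tube to its line, choosing a small size if blood is limited. Say that ordinary citrate tubes won't do, as they lack the sugar and adenine. The blood should go straight into the fridge, then onto the fastest service, insulated from the gel packs so it can't freeze. Every box should include healthy young animals' blood handled the same way.

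At your end, keep glucose and calcium in both the wash and the loading solution. The signal may overshoot when calcium returns, so track it until it levels off and use that waiting time throughout. Also work out percent hemolysis, which is 100 × (1 − hematocrit fraction) × plasma hemoglobin / whole-blood hemoglobin. If fragile cells burst, the survivors can look deceptively normal.

This advice rests on limited human data, and labs haven't all seen the same thing, so verify it in macaques. Arrange readings near the colony for both age groups at 0, 24, 48 and 72 hours, agitating the chilled tubes occasionally. Express each as a fraction of that monkey's fresh reading. Unless the drift is much smaller than the age difference you expect, do your imaging there.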